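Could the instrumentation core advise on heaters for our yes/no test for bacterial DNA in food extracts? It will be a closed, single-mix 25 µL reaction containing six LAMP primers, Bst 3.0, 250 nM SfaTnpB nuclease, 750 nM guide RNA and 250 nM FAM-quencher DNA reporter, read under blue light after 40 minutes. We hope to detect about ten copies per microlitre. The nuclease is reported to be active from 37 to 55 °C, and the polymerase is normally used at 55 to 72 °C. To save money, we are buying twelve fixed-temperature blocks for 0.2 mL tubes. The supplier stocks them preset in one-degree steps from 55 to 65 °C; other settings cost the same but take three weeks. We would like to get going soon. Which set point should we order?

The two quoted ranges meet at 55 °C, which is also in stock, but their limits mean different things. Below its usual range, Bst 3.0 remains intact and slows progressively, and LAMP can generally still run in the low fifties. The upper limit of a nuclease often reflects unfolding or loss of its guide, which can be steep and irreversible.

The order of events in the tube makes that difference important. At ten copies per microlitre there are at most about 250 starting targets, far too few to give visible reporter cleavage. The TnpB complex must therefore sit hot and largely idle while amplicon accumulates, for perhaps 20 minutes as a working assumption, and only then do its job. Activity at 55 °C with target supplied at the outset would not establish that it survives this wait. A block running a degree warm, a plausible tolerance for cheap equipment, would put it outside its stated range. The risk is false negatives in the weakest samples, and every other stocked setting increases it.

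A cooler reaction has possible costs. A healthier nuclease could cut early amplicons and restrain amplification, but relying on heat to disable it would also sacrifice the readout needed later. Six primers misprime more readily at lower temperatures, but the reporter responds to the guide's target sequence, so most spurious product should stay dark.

Slower amplification remains, and its cost depends on how much product the readout needs. Each activated nuclease cuts many reporters, so LAMP need not run to completion. A temperature that is poor for making DNA could still be good for making signal. That allows a setting well below the polymerase's usual range, but neither quoted range says how far below.

The number comes from limited experimental data on this enzyme pair and could not have been calculated. SfaTnpB with Bst 3.0 performs best at about 46 to 48 °C, where a few copies per microlitre can be detected. The combined reaction can fluoresce with too little product to see on a gel, yet stay dark at 55 °C despite abundant amplification. Whether heat or excess amplicon causes that failure is unsettled. Primers and polymerase also suppress reporter cleavage, so they should be titrated down if the signal is weak.

The blocks should be ordered at 48 °C, accepting the three weeks. Because primer sets differ and the blocks cannot be reset, the complete mix should first have one 40-minute run at that temperature in a borrowed cycler, with extracts spiked at ten copies per microlitre beside unspiked ones. Confidence is high that the stocked settings are too hot, and moderate on the exact degree.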